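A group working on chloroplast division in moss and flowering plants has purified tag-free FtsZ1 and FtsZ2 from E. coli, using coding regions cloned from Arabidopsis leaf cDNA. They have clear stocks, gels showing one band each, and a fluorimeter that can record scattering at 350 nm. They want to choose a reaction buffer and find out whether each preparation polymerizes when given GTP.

The detector collects light from everything in the cuvette, so approximately:

S = background + filament scattering + aggregate scattering.

Subtracting a matched sample without GTP leaves the filament term, provided that aggregation is slight and the protein remains available to assemble.

That condition fails for recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, which clump at neutral pH or in raised salt and are therefore assayed in sodium-free glycine at pH 10. These coding regions, however, came from Arabidopsis. Its FtsZs work in conventional buffers, so the group should use one.

1. Prepare 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂.
2. Spin each stock briefly, dilute it to about 5–10 µM, and record a baseline at 25 °C.
3. Add GTP to 1 mM in one cuvette and the same volume of buffer to its twin.
4. Calculate ΔS(t) = S(t, with GTP) − S(t, without GTP).

A rising ΔS with a steady control indicates GTP-dependent assembly, and negative staining can confirm the filaments. No alkaline treatment is needed.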